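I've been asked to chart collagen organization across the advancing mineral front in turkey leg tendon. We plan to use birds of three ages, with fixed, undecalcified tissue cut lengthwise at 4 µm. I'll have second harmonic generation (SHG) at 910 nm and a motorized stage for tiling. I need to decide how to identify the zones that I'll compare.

I'll be following one optical signal into a region where a second substance has been added. An addition like that can change how much light is generated or escapes, even with the source material unchanged. Intensity alone therefore can't tell me either which zone I'm in or how much it contains.

If I called the brightest stretch mature, mineralized tendon, I might swap the zones. I might also read a fall in signal as a loss of fibrils.

Thin undecalcified lamellar bone gives me reason to be wary. There, deep unmineralized osteoid is brighter than adjacent bone with far fewer fibrils, perhaps because mineral damps SHG. The evidence is slight, and unmineralized tendon is already rich in fibrils, so I must test the ordering for myself.

I'll image unstained sections with both sides of the transition in frame and nothing saturated. Then I'll map calcium and phosphorus on those same sections, register on internal cell spaces, and draw the zones from mineral alone, keeping the gradient separate. For similarly oriented neighboring regions, I'll divide unmineralized by mineralized intensity after subtracting background from each. If tendon behaves like bone, that ratio should exceed one.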